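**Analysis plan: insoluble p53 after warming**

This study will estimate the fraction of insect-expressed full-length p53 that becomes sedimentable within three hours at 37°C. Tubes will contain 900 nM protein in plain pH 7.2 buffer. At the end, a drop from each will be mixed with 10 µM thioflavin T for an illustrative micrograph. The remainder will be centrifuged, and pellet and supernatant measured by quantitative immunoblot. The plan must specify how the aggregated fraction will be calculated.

The standard calculation applies. ThT at 10 or 20 µM leads to underestimates when it accompanies this p53 during aggregation, and live imaging would call for 1 µM. Here the dye touches only a withdrawn drop. It can neither hinder assembly in the tubes nor hide protein on the blot, and no quantity is taken from the micrograph.

We will therefore proceed without a dye comparison. Using bands in the linear range, corrected for the proportion loaded, we will report pellet ÷ (pellet + supernatant) for each tube.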